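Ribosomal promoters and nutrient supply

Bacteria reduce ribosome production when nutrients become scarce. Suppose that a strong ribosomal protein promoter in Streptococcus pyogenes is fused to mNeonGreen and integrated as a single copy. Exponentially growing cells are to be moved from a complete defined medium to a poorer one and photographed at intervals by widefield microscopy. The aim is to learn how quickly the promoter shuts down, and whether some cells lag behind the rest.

A cell's fluorescence reflects protein already made, so it falls only as that protein is lost or diluted. An ssrA degradation tag speeds the fall, but the cell must remain bright enough to measure.

The conventional ASV ending fails this requirement in at least one S. pyogenes strain, leaving single-copy mNeonGreen barely visible at about 300 ms in RPMI-based medium. The species' own tag ending in LDD preserves visibility. Its cultures lose about half their signal within three hours of a translation block, so the stable control must be untagged.

Single-cell behaviour after a true shutdown is less certain and should be tested. Grow spectinomycin-sensitive LDD, untagged and promoterless strains to OD620 0.2 in the intended medium, and add 100 µg/mL spectinomycin or water. Measure cell brightness then and in fresh samples three hours later. Proceed if blocked LDD cells roughly halve yet exceed background while blocked untagged cells hold nearly steady. Confirm with one nutrient shift, using the untagged reporter to account for division.

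For this promoter, use LDD to find cells that lag by hours, and use mRNA to time anything faster.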